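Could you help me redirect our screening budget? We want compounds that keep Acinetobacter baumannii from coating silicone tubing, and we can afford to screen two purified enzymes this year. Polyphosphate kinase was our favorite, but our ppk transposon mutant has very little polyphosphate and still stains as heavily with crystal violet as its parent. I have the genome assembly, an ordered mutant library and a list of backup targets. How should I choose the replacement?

Hold that screening slot until you know which kinase you disrupted. A. baumannii has two PPK1s. Losing PPK1B depletes polyphosphate but spares biofilm, whereas losing PPK1A reduces biofilm with little change in polyphosphate. Your mutant may simply lack the wrong copy.

1. Search your assembly by protein similarity for PPK1 and PPK2, and map your insertion.
2. Retrieve a mutant of each gene, keeping those with normal polyphosphate. Measure biofilm in translucent cells of matched passage. If no single mutant is affected, combine mutations.
3. Give every strain vehicle or gallein, verified against each purified enzyme, at a dose that spares growth.
4. Fit biofilm = genotype + treatment + genotype × treatment, with Tukey comparisons. Look for a mutant that resembles the treated parent and falls no further, while remaining above the assay's floor.
5. Complement that mutant, then screen its enzyme.

Choose a replacement only if the whole family fails. Results differ between laboratories, so confirm the assignment in your strain, and test silicone tubing separately.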